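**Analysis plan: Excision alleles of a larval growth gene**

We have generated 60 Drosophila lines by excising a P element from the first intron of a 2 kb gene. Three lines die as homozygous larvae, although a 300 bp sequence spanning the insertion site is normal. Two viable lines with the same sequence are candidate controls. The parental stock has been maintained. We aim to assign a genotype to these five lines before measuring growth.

Because indels of a few bases can lie 1–2 kb outside an intact excision site, the existing reads will not determine genotype. For all five lines and the parental stock, we will sequence homozygous DNA across the entire gene, its promoter and a minimum of 2 kb per flank, regardless of band size. Differences from the parent that recur in a second PCR will count as candidate lesions. Until then, no excision will be scored as precise and no lethality as unrelated. The maximum distance is unknown, so we will widen the interval if unexplained lethality maps here.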